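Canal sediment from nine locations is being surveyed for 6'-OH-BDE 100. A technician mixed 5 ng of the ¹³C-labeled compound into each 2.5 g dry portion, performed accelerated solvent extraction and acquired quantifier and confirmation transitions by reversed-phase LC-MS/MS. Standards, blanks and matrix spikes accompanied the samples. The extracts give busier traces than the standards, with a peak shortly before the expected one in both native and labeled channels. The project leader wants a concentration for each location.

The telling detail is that the early peak appears in the labeled channel. Canal mud can supply native isomers, but the labeled material came from the technician's spike. Both versions of 6'-OH-BDE 100 transform, probably by rearranging, into an unidentified OH-pentaBDE. Accelerated solvent extraction drives this further, which explains why the standards look simpler.

Each original pool is thus spread over two peaks. Call the native parent and product areas P and Q, and their labeled equivalents P* and Q*. With similar response per molecule, P + Q represents all the recovered native compound and P* + Q* all the recovered label. Losses common to both cancel on division, leaving

R = (P + Q)/(P* + Q*).

The usual P/P* agrees with this only while conversion is equal and both parents are measurable. It also sacrifices signal and apparent recovery roughly in proportion to conversion, so a weak sample may read as clean.

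To assign the areas, measure the gap between product and parent by setting a matrix spike beside a solvent standard. Sediment displaces retention times, so find P* and Q* afresh in every run, within a window that accommodates the drift. Admit P or Q only if it coelutes with its starred partner and has the confirmation signal. Seek Q even when P is absent, and leave neighboring peaks out.

Calculate R this way for standards and blanks too. The calibration line R = a × (native/labeled concentration ratio) + b inverts to give C = [(R − b)/a] × 5 ng/2.5 g.

Now test the premises. Q/(P + Q) should match Q*/(P* + Q*), or else unequal conversion, an impure standard or a hidden isomer may be involved. Similar response has not been demonstrated, so identify any result based only on Q. Accompany the concentrations with label and native spike recoveries from the sums, because correction can still leave a shortfall approaching half.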